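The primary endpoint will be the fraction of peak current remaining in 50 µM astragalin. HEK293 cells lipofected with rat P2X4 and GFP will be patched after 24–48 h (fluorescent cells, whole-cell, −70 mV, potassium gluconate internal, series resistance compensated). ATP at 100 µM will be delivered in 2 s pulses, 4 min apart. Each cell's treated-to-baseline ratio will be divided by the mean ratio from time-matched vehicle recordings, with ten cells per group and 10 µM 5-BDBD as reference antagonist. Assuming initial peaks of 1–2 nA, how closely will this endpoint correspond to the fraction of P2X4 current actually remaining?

If I imagine this endpoint turning out wrong despite good vehicle and 5-BDBD recordings, my first suspect is a current that was never P2X4. HEK293 cells have their own P2Y receptors, which 100 µM ATP will activate. Any resulting current would be present in every group and could hide within the residual left by the antagonist. But to shift a true remaining fraction of 0.50 to 0.55, a drug-insensitive background would have to supply a tenth of the peak, or 100–200 pA. These cells have little functional P2X current, and their P2Y responses are indirect and slower, with little driving force for potassium at −70 mV. I would roughly expect tens of picoamps at most during the fast peak, giving an error of a percentage point or two.

My next suspect is rundown, because P2X4 recovers incompletely between pulses and declines during whole-cell dialysis. That could be substantial, but the time-matched vehicle group measures it. If vehicle cells retain 0.70 of baseline and treated cells retain 0.35, the endpoint correctly returns 0.50. For an error to slip through, the groups would need to run down differently for reasons unrelated to astragalin, and the shared internal solution and pulse schedule give me no reason to expect that.

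Finally, I consider voltage error, which would compress large baseline peaks more than inhibited ones. With an assumed 8 MΩ series resistance and 75% compensation, 1–2 nA costs 2–4 mV out of about 70. That would move a half-blocked ratio by only about one percentage point.

None of these is likely to produce the failure I imagined. I expect the endpoint to track the true fraction of P2X4 peak current remaining at 100 µM ATP closely, with systematic error of roughly a few percentage points, probably smaller than the scatter among cells.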